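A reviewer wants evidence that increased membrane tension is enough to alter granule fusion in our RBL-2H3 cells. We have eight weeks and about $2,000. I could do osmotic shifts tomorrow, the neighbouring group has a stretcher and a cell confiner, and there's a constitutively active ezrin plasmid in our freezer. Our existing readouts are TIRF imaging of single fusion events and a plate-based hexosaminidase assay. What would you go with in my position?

I'd start osmotic shifts tomorrow, but check that tension rises, since ruffled cells like RBLs may swell by unfolding spare membrane at nearly constant tension. This varies, so measure the same cells before and after. Use the stretcher as an independent test, since swelling also changes ionic strength and volume signalling.

Hold salts constant and vary mannitol to give roughly 150, 200 and 300 mOsm, including a return to isotonic. If tension stays flat, go lower while cells remain intact. Score TIRF fusion events with and without submaximal antigen across three independent days, backed by hexosaminidase and an LDH lysis control.

Then try 10 to 20% stretch on fibronectin-coated silicone, reading hexosaminidase because TIRF through silicone is awkward. Repeat key conditions with ionomycin to bypass receptor signalling.

Spend the money on chambers and verifying tension, ideally by tether pulling, otherwise by Flipper-TR lifetime, which also reflects lipid packing. Credit tension only where you measured a rise. The confiner is better if your second method must resolve single events. I'd skip ezrin, since altering the cortex affects secretion itself.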